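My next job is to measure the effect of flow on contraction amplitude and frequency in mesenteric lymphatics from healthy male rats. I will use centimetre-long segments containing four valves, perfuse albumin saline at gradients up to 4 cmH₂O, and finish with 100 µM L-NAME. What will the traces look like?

I am trusting a routine test to register in a preparation where its signal may be small, and small signals pass for absent ones. An antibody that marks a receptor variant on donor cells can similarly miss it on engineered cells, probably because they display too little. My long segments probably get too little shear, so I expect essentially unchanged traces, which I might mistake for damage.

Healthy segments with three or four valves rarely respond this way. I will trim mine to two valves, since most then do. Any that must stay long get 1 mM luminal L-arginine, which usually lets flow lower both frequency and amplitude. It also often defeats 100 µM L-NAME, so I will block nitric oxide synthesis only in separate, unsupplemented two-valve vessels.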